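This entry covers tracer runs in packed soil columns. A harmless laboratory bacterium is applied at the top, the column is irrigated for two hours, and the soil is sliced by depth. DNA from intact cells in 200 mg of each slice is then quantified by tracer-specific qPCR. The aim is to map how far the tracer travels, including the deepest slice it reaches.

1. Separate cells first, because bead-beating soil whole recovers less DNA from freshly added bacteria and could hide the tracer's leading edge. Wash with PBS-EDTA, then trypsin followed by inhibitor, spinning at 500×g for 10 minutes after each wash.
2. Pellet the pooled supernatants at 10,000×g for 30 minutes. Keep all spins at 4 °C.
3. Bead-beat the pellet with the solids, since this version recovers most from soil.
4. Because results differ between labs, compare native 16S yield against washed soil lysed whole. Map every slice with the higher-yielding method.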